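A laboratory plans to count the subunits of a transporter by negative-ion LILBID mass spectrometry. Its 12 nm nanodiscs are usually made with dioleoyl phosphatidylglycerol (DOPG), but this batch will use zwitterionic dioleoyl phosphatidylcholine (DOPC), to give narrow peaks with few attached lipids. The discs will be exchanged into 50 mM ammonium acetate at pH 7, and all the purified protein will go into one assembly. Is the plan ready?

Salt adducts are the usual concern, but the exchange into a volatile buffer deals with them.

The weak step is the assumption that removing a potential bond will loosen a complex. That works only if the bond was doing much of the holding. When most of the contact lies elsewhere, the substitution can leave things as they were.

The scaffold mainly touches lipid tails, which probably explains its indifference to these headgroups. Both recipes have the same tails, so the laboratory risks spending all its protein on an equally crowded spectrum.

In LILBID, anionic and hydrogen-bonding headgroups do not increase retention on the scaffold. Dioleoyl PC, PG and phosphatidylserine each leave around twenty lipids, and PC remains high with the saturated chains tested too. What lowers the count is dimyristoyl PG, which nearly halves it, or a smaller scaffold.

The plan should therefore be revised. Because these figures come from empty discs, first assemble a small portion of transporter in dimyristoyl PG and see whether the peaks narrow. Confirm activity in that lipid before committing the rest, since headgroups can alter both function and oligomeric state.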